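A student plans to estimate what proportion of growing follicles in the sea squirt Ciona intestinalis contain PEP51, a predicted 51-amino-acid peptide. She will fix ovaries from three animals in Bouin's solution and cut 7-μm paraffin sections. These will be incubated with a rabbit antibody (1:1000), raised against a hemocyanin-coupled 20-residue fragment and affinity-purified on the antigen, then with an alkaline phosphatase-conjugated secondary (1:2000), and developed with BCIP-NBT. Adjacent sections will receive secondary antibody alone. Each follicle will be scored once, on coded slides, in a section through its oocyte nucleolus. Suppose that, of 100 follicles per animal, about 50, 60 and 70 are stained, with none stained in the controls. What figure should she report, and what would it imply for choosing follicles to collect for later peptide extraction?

The stained and control sections differ in receiving any rabbit antibody at all, as well as in receiving one that recognizes PEP51. Blank controls therefore exclude endogenous phosphatase and secondary-antibody binding, but nonspecific sticking of the primary would not cancel. To change the estimate much, it would have to create convincing staining in a sizeable share of follicles. With an affinity-purified antibody at 1:1000, that is not the likeliest explanation, particularly if staining is confined to consistent cells and comparable neighbouring follicles are blank. Matched nonimmune rabbit IgG and peptide-preabsorbed antibody would be inexpensive checks, although neither excludes a cross-reacting epitope.

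A single section could also miss a very localized deposit. However, a cut through the nucleolus samples the oocyte and a ring of surrounding cells, and avoids favouring large follicles simply because they span more sections. Staining would have to be quite patchy to cause a large undercount, which she can check in neighbouring sections.

She should report that about 60% of growing follicles are PEP51-immunoreactive, with a range of 50–70% and a standard deviation of 10 percentage points across three animals. For extraction, an unselected collection should contain roughly six positive follicles in ten, so pooling is reasonable. Even perfect selection would enrich positives only about 1.7-fold. She should record size and stage while scoring, and favour a particular class only if staining concentrates there. The percentage does not predict peptide yield, and mass spectrometry of the extract would confirm its identity.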